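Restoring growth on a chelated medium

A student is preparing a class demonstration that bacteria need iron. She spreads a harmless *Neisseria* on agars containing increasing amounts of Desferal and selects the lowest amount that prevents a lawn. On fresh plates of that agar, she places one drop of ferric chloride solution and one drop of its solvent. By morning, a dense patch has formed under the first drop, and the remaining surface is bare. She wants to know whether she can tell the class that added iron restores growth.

She can, and her choice of agar is appropriate.

More care is required when a patch is offered as evidence that a surface receptor extracts iron from transferrin. That protein probably loses some iron to its surroundings, and other transporters can then support growth even though the background stays empty. In such work, the chelator must be set where a receptor-null mutant fails and the wild type thrives.

Here the drop contains an iron salt. There is no carrier protein whose receptor could be bypassed, and iron entering by any route supports her conclusion. A receptor mutant would add nothing, while extra chelator would simply increase the amount of iron needed for rescue.

She should therefore keep the lowest Desferal concentration that reliably prevents a lawn. For the class, she spreads the same dilution of log-phase culture on each plate, applies equal volumes of iron solution and solvent well apart, and incubates replicate plates together. A plate without chelator confirms that the inoculum is alive. Growth at the iron drop, with none at the solvent drop, is read directly as rescue by iron.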